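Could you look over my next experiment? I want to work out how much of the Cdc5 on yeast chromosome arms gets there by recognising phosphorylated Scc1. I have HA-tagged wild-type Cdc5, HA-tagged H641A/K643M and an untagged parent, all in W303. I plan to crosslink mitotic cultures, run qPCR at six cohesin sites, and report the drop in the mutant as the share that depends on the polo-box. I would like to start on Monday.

Add a strain first, or you will badly underestimate that share. H641A/K643M removes the phosphate pincer but spares the peptide-binding cleft. Half or more of the signal typically survives, even though almost all of it requires docking.

1. Make the cleft allele W517F/V518A/L530A, tagged and under its native promoter. Base your estimate on this, and call your existing mutant a partial loss of function.
2. Give the strains a repressible wild-type CDC5, since the new allele cannot sustain growth. Arrest in G1, repress for about 30 minutes, and release into a G2/M block with repression maintained.
3. At each arm site, use ChIP/input values to calculate the fraction retained: (mutant − untagged)/(wild type − untagged). Expect it to approach zero for the cleft allele.
4. Blot for equal Cdc5 levels.
5. Because cleft substitutions might affect folding, test phosphorylation dependence from the Scc1 side. Change serines 183, 194, 195, 219 and 220 to alanine together, as mutating just the Cdk sites leaves recruitment intact. Verify that this Scc1 still binds chromosomes, then look for loss of Cdc5.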